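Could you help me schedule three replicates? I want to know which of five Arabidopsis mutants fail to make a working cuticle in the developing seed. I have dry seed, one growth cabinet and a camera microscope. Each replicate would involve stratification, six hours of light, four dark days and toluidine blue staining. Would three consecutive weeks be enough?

Before booking anything, notice that your measurement comes well after the process you care about. Faults acquired during such a delay look just like original ones, and replication repeats the confusion. Your seedlings will have expanded rapidly, possibly overtaxing a weak cuticle, so a mutant with normally sealed embryos could score as defective all three times.

Schedule around flowering plants instead, which will take a couple of months, because you need to stain dissected embryos. Mark flowers as they open, and use a wild-type series to find the age when embryos fill the seed, remain undried and largely exclude dye. Don't harvest early to save time: even wild type stays permeable until about mid torpedo and tightens gradually afterwards. For each replicate, collect all genotypes together, confirm matching stages, and stain uninjured embryos for one minute in 0.05% toluidine blue with 0.4% Tween 20, then rinse five times.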